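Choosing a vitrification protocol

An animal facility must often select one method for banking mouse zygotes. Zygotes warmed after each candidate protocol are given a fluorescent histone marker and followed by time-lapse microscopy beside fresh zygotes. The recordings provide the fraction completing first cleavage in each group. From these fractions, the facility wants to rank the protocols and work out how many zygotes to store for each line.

Base both decisions on zygotes that were never filmed. A protocol may leave embryos able to cleave but easily harmed by imaging, and fresh controls on the same stage cannot reveal this. The movies could then reverse the ranking and inflate storage needs. Divide every group, including fresh zygotes, between microscope and incubator, with labeling matched, and count two-cell embryos at the same hour. Subtract each protocol's cleavage fraction from the fresh fraction under each condition. Rank by the incubator deficits, with confidence intervals, and use the incubator cleavage rates in the storage calculation.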